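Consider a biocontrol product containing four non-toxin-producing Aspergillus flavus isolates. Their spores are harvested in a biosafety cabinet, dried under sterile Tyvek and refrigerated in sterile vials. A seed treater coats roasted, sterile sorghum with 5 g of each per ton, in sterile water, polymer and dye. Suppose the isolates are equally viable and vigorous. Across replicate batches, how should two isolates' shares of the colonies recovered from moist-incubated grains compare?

Let's start with what seed coating normally handles, which is a well-dispersed suspension of known concentration. With weighed dry spores, we are assuming that the powder disperses and that equal masses contain similar numbers.

Dry Aspergillus conidia repel water, so we could get clumps. However, 5 g is roughly a hundred billion spores, spread over a few tens of millions of grains, giving thousands of each isolate per grain. Mixing with coating polymer helps distribute them, and all four isolates receive the same treatment. Remaining clumps should mainly add scatter between grains and batches. A consistent winner would require one isolate to wet much better, which we have no reason to expect.

We should also consider spores per gram. A 10% difference in diameter changes that number by about 30%, so modest offsets are possible. A twofold difference would need diameters about a quarter apart, or very unequal moisture or debris. That is less likely for one species harvested and dried identically, and a count of each powder would reveal it.

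With viability and vigour equal, we should expect the two isolates to have similar shares, each near 25% averaged across batches. Individual grains may be lopsided, but neither isolate should consistently dominate.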